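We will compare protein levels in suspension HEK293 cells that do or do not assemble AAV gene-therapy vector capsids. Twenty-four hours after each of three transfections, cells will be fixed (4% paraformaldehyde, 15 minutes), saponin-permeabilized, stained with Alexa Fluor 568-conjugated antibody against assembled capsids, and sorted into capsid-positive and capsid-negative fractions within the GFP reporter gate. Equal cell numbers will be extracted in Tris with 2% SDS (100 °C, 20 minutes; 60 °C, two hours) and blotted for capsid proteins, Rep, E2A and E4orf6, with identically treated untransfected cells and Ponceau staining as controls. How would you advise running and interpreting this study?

Let's follow the proteins through each step. Paraformaldehyde cross-links them and modifies epitopes, which could weaken or smear bands. But fifteen minutes is a short fixation, and prolonged heating in Tris and SDS reverses much of it. Saponin lets some soluble protein escape, but we have already fixed our largely nuclear targets in place. To create a false difference, losses would have to differ substantially between fractions that shared one tube until sorting. Some loss from both is much likelier, and we can check it by blotting unsorted cells with and without processing.

Next comes the staining antibody, which travels into the lysate mainly with the positive cells. Its heavy chain runs near 50 kDa, close to Rep52, and a secondary against the same species could detect it. Untransfected cells would retain too little to warn us. We would expect at most a local nuisance, since Rep78 and the capsid proteins run higher, and a secondary-only blot of the positive fraction settles it. If a band appears, we use a light-chain-specific secondary. Chemiluminescent or near-infrared detection avoids the Alexa dye.

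Then we have the buffers and tubes. Any albumin used for blocking or collection can inflate the Ponceau signal, while fixed cells cling to plastic and pellet loosely. A protein-free wash in low-binding tubes keeps both effects small, and whole-lane Ponceau will show whether equal counts gave equal loads.

So we can run the study as planned, with each transfection's fractions side by side and exposures in the linear range. Consistent differences can be read as real differences in protein abundance among GFP-positive cells at 24 hours. More capsid protein in positive cells is partly expected from the sort. Lower Rep, E2A or E4orf6 in negative cells would associate missing capsids with weak expression, without proving cause, while similar levels of everything would point towards assembly or its timing.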